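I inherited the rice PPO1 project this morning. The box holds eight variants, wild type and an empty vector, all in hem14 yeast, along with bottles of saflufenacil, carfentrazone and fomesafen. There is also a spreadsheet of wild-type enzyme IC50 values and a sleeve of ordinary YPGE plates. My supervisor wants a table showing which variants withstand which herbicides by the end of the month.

Before a surviving variant means anything, I need plates on which wild type barely survives. Dosing just above the spreadsheet values is unlikely to achieve that, since yeast can take several hundred times more than purified enzyme does.

Can I at least use one medium throughout? Probably not. Saflufenacil is almost entirely uncharged at pH 3 and almost entirely charged at pH 6, which likely explains its stronger effect in acid. Carfentrazone goes the other way. Splitting the difference at pH 5 would cost me about four fifths of the uncharged saflufenacil. I will set that sleeve aside.

First, I will make fresh YPGE at pH 3 and at pH 6, holding back the acid until the sterilized agar has cooled so that it still sets.

Next come 100 mM stocks in DMSO. A liter at pH 3 gets 5 mL of saflufenacil stock, giving 500 µM, and a liter at pH 6 gets 1 mL of carfentrazone stock, giving 100 µM. I must check for crystals and write down whether our bottle holds the ester or the acid.

Their control plates get the same pH and 0.5% or 0.1% DMSO, respectively. All nine rice strains ought to grow there, and the empty vector ought not to.

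Then wild type goes on alone, across twofold dose steps at both pH values. My starting numbers are only qualitative guides from a single enzyme and host, so this run decides the conditions. Once each herbicide nearly shuts wild type down, I will plate the variants alongside it, using four independent cultures apiece and scoring each against its own control.

Fomesafen may never get that far, however well it inhibits the enzyme. If wild type grows at both pH values, I will mark that column "uninformative" and request enzyme or plant assays. My table also needs a footnote saying that these doses indicate neither herbicide potency nor field performance.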